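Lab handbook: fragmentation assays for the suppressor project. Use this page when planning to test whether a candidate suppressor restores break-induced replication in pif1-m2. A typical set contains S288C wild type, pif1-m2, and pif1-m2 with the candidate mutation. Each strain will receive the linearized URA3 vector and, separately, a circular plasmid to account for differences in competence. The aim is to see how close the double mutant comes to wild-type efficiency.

1. Take pRS416 as the circle for the whole set. It lacks a telomere seed, shares the vector's marker and transforms pif1-m2. The seemingly natural choice, uncut seed-bearing vector with an origin added, can give no pif1-m2 transformants despite requiring no repair. Even a partial drop in control colonies would inflate efficiency and could pass for rescue.
2. Split each batch of competent cells, and transform in parallel with 100 ng of linearized vector or 100 ng of pRS416. Using one batch gives both DNAs equally competent cells.
3. Count Ura+ colonies, correct for the fraction plated, and divide the vector total by the pRS416 total. This is the strain's repair efficiency.
4. Measure wild type by the same steps, even if values from the seed-bearing circle are on file. The two controls give different wild-type efficiencies, so an old benchmark could make full rescue look incomplete.
5. Write the control's name beside every value to prevent accidental pooling. Judge suppression only against strains that were also normalized to pRS416.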